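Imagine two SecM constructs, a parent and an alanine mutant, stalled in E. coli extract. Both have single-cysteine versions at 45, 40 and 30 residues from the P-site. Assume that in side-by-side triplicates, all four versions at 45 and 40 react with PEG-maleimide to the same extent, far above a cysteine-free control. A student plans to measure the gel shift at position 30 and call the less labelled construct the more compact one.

Question 1. When does equating weaker labelling with greater compaction go wrong?

It can fail when constructs level off at different labelled fractions outside the tunnel. For SecM in extract, an extended chain can plateau about half as high as a compact one, so it looks more buried at a site exposed in both. Unequal or unknown plateaus call for locating each construct's drop between 45 and 20 residues.

Question 2. Does that difficulty affect this pair?

It does not. Agreement between positions 45 and 40 shows that labelling has levelled off, and the two constructs share that level well above background. Dividing both readings at position 30 by the same number would leave their order unchanged.

Question 3. How should the student proceed?

The student should label the two position-30 samples together, with replicates, and divide each shifted band by the total of shifted and unshifted chain. No further variants are needed. If the fractions differ beyond replicate scatter, the student should report the less labelled construct as more compact, as planned.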